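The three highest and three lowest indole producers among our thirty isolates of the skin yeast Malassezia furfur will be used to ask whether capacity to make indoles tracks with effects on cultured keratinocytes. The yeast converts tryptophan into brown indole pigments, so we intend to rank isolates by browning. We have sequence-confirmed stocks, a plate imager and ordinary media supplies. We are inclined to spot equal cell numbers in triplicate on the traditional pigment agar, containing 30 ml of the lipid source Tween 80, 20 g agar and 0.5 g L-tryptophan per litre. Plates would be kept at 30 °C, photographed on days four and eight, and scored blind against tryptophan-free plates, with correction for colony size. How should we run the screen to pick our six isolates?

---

Tryptophan can discolour without any yeast, especially in light, but that background should be similar across isolates and would hardly reorder them. Unequal inocula and scorer expectations are already covered by your equal cell numbers, triplicates and blinding.

The medium itself deserves more thought. Tryptophan is its only added nitrogen source, which encourages pigment formation, but 0.5 g per litre is about 2.4 mM and supplies only 70 mg of nitrogen. That must support both growth and indole production. Tween 80 is the only lipid, and there are no added salts or buffer. An isolate that copes poorly with this diet, or simply starts slowly, could be pale on day eight despite having ample capacity to make indoles. Dividing by colony size only partly helps, because area misses thickness and pigment may not appear until growth is well established. The tryptophan-free plates cannot resolve this, since they lack nitrogen and should support little growth in any isolate. Your bottom three could therefore be the poorest growers, a trait that might independently affect keratinocytes.

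Colour is also an incomplete measure of the chemistry. The brown material is a mixture, while several indoles that act on keratinocytes, including indole-3-carbaldehyde, have little colour. A pale isolate could be releasing plenty of those. Browning is reasonable for shortlisting, but paleness is weaker evidence than darkness.

I think false low producers are a substantial risk, though I cannot tell how many you would get, so I would not choose the six from this agar alone. First, pilot it beside a buffered version with mineral salts, glycerol, mixed Tweens and about 3 g of tryptophan per litre, still as the only nitrogen source. Screen all thirty on whichever gives even growth and clear browning, continuing until the ranks settle. Second, send extracts from about five isolates at each extreme for LC-MS measurement of indoles per unit biomass, and take the three highest and three lowest that grew comparably.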